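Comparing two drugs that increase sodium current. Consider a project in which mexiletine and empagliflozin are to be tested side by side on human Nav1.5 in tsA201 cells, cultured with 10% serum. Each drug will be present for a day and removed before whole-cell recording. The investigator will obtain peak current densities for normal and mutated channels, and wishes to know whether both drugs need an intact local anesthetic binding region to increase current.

The essential mutant is Y1767A, which removes the response to both drugs. F1760A, the conventional choice for acute block, still responds to mexiletine and gives an uncertain, possibly partial response to empagliflozin. Used alone, it misses the shared dependence on Y1767. This pattern is known for one concentration of each drug.

Transfect wild type, Y1767A and, where possible, F1760A. Allocate cells from each transfection to 100 µM mexiletine, 10 µM empagliflozin and matched vehicles, using total concentrations. After 24 hours, wash out and obtain complete current–voltage relations in 15 mM external sodium from a junction-corrected holding potential of −146 mV.

Each drug must raise wild-type current before its mutant data are interpreted. If one fails, adjust the preparation or dose. For each drug, test the construct-by-treatment interaction with cells nested within transfections.

Surface expression and gating should be examined, since altered channel behavior could prevent a rise even with drug bound. Normal findings do not establish a binding site. Where Y1767A weakens the response, report that the drug's effect depends on that residue.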